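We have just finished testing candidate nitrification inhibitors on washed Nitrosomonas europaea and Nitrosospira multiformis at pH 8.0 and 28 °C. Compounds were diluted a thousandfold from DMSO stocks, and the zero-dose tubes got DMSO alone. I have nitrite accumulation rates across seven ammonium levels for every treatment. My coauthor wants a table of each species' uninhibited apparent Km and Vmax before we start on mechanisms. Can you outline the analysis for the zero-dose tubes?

Fill the table from new solvent-free curves, and run DMSO curves beside them to learn whether the zero-dose data are usable. Your dilution leaves 0.1% DMSO, which can take roughly 10% to a third off both Km and Vmax with no growth penalty. Because N. multiformis appears more affected than N. europaea, the species comparison could be distorted too. Experience differs from lab to lab, so only a direct check will settle it for your strains.

1. Decide how much bias you can accept, for instance ratios between 0.85 and 1.15.

2. Prepare about four independent washed cultures per species. Share each between medium alone and 0.1% DMSO, adding 0.05% and 0.2% if you want a dose response.

3. Measure complete curves concurrently at pH 8.0 and 28 °C. Extend your seven levels if they stop short of saturation, where the difference shows best.

4. Estimate both parameters for each curve from v = Vmax × S/(Km + S). Specify the substrate basis. Free ammonia is total ammonium multiplied by 1/(1 + 10^(pKa − pH)), about 0.066 here with a pKa of 9.15.

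5. Within each species, obtain paired DMSO-to-solvent-free ratios for Km and for Vmax. Avoid relying on Vmax/Km, in which the two decreases can cancel. Using the natural logs of the ratios, find exp(mean ± t × SD/√n), where t is 3.18 for a 95% interval with four pairs.

6. Accept a species' zero-dose data only when both intervals are inside your limits, regardless of statistical significance. Otherwise, describe them as solvent-specific and probably low.

7. Tabulate solvent-free means with confidence intervals across cultures, and report the measured bias separately.

For the mechanism work, dissolve compounds straight into medium as far as solubility permits. Where DMSO is essential, keep it minimal and identical across doses, with both solvent-only and solvent-free controls.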